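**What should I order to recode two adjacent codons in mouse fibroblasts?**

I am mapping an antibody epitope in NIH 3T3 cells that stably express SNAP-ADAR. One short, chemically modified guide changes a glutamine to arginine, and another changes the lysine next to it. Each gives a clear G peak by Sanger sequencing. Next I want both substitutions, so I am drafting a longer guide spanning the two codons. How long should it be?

**Best answer:** You may not need a new guide. Put the two you own into the same transfection mix, each at the dose that already works.

A spanning guide looks necessary if you picture the short ones permanently occupying the same patch of RNA. Their modifications help them survive in the cell, but their visits to the target seem to be brief. Once one has left, the other can bind, and the first edit is still there.

That explanation is inferred from sparse evidence in human cells, so verify it in your fibroblasts. Alongside the pair, transfect each guide with an enzyme-recruiting guide that binds elsewhere, keeping the total amount equal. Mop up residual guides with complementary DNA before making cDNA, and calculate G/(A+G) from the peak heights at each position.

Similar yields mean you can carry on. If any partner lowers your usual yield, titrate the dose, because enzyme or delivery is probably limiting. Return to your longer design, or try staggering, only if the neighboring guide alone causes a drop.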